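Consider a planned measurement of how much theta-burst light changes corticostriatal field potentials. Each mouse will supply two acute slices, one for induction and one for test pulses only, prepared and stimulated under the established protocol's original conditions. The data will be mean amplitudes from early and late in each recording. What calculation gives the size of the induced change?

Let drift multiply amplitude by d and induction multiply it by p. The late-to-early ratio is then dp in the induced slice and d in its partner. Assuming comparable drift, dividing the first ratio by the second estimates p.

With awake orbitofrontal stimulation, one theta-burst session leaves p near one, and success in awake animals varies among labs and pathways. These recordings retain the original slice conditions, so no transfer is involved, and the partner slices already check the effect. Use the protocol unchanged, reporting p with a confidence interval across mice.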